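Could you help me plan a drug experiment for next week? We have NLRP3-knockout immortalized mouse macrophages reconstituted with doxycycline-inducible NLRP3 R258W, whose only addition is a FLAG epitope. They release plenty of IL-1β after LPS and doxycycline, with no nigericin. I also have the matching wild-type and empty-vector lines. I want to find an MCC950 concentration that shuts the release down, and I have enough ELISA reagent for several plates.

A standard titration should do it. Trigger-free signaling is a warning of MCC950 resistance when a fused scaffold forces NLRP3 into clusters, which seems to loosen its closed conformation. Your protein carries only FLAG, which is no such scaffold. Its activity comes from R258W, and that mutant remains sensitive to the drug.

1. Seed the mutant line at equal density in triplicate wells for each condition. Include uninduced and empty-vector wells to establish background.
2. Prepare MCC950 at 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM, plus vehicle, keeping the solvent concentration constant.
3. Apply these 30 minutes before LPS and doxycycline, and leave them on throughout.
4. Set up the wild-type line with the same treatments, and give it your usual nigericin stimulation at the end. This confirms that the stock is active.
5. Collect the mutant supernatants about 11 hours after induction. Measure IL-1β at dilutions that fall within the ELISA standard curve.
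6. Blot the lysates for FLAG and pro-IL-1β, and check viability in drug-only wells, so that poor expression or toxicity cannot pass for inhibition.
7. Calculate 100 × treated/vehicle separately for each line, and plot it against log concentration. Repeat on independent days before fitting a curve.
8. Choose the lowest concentration that reliably reaches the bottom plateau without harming the cells.

Expect release to decline clearly as the dose rises. The mutant's midpoint need not match that of the wild type, so take your working concentration from the mutant's own curve. If neither line responds, check the dilutions and make fresh stock. Otherwise, you can report the decline as ordinary inhibition of NLRP3 and go on to use that dose.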